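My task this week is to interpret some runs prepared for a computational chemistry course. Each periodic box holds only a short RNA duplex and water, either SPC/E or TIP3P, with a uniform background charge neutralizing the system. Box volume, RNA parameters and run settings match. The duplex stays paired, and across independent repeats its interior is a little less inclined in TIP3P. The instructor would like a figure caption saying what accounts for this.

Is anything besides water changing? In salted boxes, choosing SPC/E usually also selects a potassium model that binds RNA more, and that must be untangled before crediting the solvent. These boxes contain no ions, however, and their uniform background has no binding parameters.

The straightforward reading therefore holds. I'll plot mean interior inclination for each solvent, add error bars from the repeats, and write that the water model accounts for the difference under these ion-free conditions. No additional control runs are needed for that caption.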